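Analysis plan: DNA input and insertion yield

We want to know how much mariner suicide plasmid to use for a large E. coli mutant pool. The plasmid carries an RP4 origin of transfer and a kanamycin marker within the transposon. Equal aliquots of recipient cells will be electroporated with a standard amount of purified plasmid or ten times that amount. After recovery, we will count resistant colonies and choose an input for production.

A tenfold increase would deserve attention if it meant more RP4 donor cells. Their transfer machinery harms recipients that lack entry exclusion, which is why high-yield matings benefit from trbK in the transposon. Here the DNA enters by electroporation. An origin of transfer on purified plasmid brings no donor machinery with it, so there is nothing to exclude. We will leave the plasmid unchanged, hold pulse settings and recovery time constant, and calculate resistant colonies per electroporation from replicate dilution platings. Production will use whichever DNA amount gives more mutants.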